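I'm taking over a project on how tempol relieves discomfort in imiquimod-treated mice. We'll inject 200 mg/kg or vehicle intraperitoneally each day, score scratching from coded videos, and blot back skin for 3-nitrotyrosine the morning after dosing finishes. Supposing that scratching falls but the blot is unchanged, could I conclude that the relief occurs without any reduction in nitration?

Biased scoring is the first thing people will suggest, but the videos are coded.

What bothers me is using one delayed snapshot to claim that something never happened. Differences can close while nobody is sampling. A weak T cell receptor can match a strong one on the activation marker CD69 after a night's stimulation, although it trails at four hours.

My treated skin would have its own night to catch up with vehicle, and I could wrongly rule out a mechanism. Tempol lowers 3-nitrotyrosine within 30 minutes, but the signal regains diseased levels by 24 hours even when discomfort lessens, perhaps because inflammation replenishes it.

I'll add a separate cohort, leaving the behavioural schedule intact, and freeze skin 30 minutes after each mouse's last tempol or vehicle dose. Those samples should show whether the drug lowers nitration in our animals.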